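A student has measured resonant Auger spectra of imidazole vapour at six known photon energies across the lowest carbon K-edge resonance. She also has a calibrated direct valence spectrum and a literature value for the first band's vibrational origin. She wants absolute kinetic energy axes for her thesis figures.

**Why might the literature origin mislead her?**

Nuclear motion during core excitation redistributes vibrational intensity and can hide the origin. Mistaking an excited level for it makes kinetic energies too high.

**Which reference should she choose?**

She should overlay resonant and direct bands at matched resolution for all six energies, then take the prominent peak of the band whose shape changes least, even if another is sharper.

**How does she apply it?**

She reads that peak's direct binding energy, BE_ref, measures its resonant position, KE_ref, and adds (hν − BE_ref) − KE_ref to each axis.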